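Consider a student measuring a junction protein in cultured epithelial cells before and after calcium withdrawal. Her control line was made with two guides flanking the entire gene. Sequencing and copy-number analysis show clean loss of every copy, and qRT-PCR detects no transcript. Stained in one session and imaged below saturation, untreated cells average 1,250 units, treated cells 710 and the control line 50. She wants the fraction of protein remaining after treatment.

The usual approach is to subtract the knockout's intensity from every sample, and its weakness is that some knockouts still make protein. When an edit merely removes the start codon or shifts the frame just after it, the surviving message may be translated from a later in-frame ATG. Faint staining may then be real, and subtracting it makes all the other values too low. Such a line must first be compared with an independent null that lacks the transcript.

This student's control is already a null of that kind. The whole gene is gone, the locus has been checked, and no message is detectable, so there is nothing from which translation could restart. Its 50 units represent background, such as autofluorescence and nonspecific antibody binding, and she needs no further control line.

She should subtract as usual:

Fraction remaining = (treated − control)/(untreated − control) = (710 − 50)/(1,250 − 50) = 0.55.

Treated cells therefore retain about 55% of the untreated signal. She can repeat the calculation for each biological replicate and report the mean and spread.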